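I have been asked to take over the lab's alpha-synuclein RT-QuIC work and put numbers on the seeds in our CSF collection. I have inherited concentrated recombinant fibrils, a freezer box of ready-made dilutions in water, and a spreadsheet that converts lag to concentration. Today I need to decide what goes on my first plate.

Dilute fibrils in water can come out of a freeze seeding faster than they went in. One cycle can matter, five matter more, and the lowest concentrations move furthest, whereas fibrils in CSF apparently hold steady. That box could therefore make me underestimate everything. Little is known about long storage, so I will test it against fresh dilutions.

For calibration I will dilute single-use stock into seed-negative CSF. I cannot borrow another laboratory's answer on whether CSF helps or hinders seeding, so I will give several donors' fluid and water matching spikes. My cross-donor numbers will remain approximate.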